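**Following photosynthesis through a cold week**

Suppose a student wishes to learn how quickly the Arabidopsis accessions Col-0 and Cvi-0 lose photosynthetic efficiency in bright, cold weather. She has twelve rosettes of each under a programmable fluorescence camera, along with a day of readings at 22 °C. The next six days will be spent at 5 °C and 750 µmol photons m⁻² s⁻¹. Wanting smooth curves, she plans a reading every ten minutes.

She should start with one reading every 60 minutes. Each requires a saturating pulse, and although pulses contribute few photons, faster schedules can substantially inhibit chilled plants. Her curves could then record injury caused by measurement. Any daytime dark-relaxation period should last about two minutes, since longer ones may also cause stress.

The hourly limit rests on thin evidence, so she should keep companion plants in the same conditions, pulsed only before dawn, and compare Fv/Fm daily and ΦPSII once at the end. If the hourly plants lag, she should measure less often.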